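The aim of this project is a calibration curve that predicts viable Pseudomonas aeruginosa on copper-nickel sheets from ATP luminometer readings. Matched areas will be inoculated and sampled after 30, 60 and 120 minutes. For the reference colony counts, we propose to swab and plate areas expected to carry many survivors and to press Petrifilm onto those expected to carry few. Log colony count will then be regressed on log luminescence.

One culture method will supply the reference counts across the whole curve. On copper-nickel, pressed Petrifilm outcounts swabbing for certain P. aeruginosa strains, typically by a factor of several hundred. Using films only at the low end could lift that end by logs and distort the slope. Rescaling those points is not an option, because the factor changes greatly with exposure time, and near agreement on heavily inoculated steel offers no reassurance about copper.

At each time, we will sample separate replicate areas for ATP, for swab culture and for Petrifilm, across the full range of inocula. We will fit log10(count) = a + b × log10(luminescence) separately for each culture method and inspect the residuals by exposure time. Zeros will be treated as below detection and fitted as censored values.

Which culture method lies nearer the true number of survivors remains unsettled, so each curve will be described as predicting that method's count. The swab curve will be our working calibration, with the Petrifilm curve reported separately.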